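When can a quick test be trusted to show that something makes no difference? Arabidopsis seedlings with a mild shortage of the hormone auxin grow nearly normal roots on flat plates in steady darkness. Stand the plates up and follow darkness with light, and the roots wander and deteriorate, for reasons still unknown.

Yeast whose only stored fat is steryl ester seem scarcely to need seipin, a protein that helps assemble fat droplets, at 30°C. At 37°C its absence is obvious, probably in part because more ester accumulates. The two need not share a mechanism, but both show easy conditions understating a requirement.

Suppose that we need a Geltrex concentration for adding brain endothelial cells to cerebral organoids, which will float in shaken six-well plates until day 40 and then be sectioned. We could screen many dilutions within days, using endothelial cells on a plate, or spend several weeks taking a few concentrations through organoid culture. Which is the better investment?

Like the flat plate and the cooler flask, the quick screen never makes the relevant demand. Gel strength goes untested, so it selects about 40%, too soft for handling. It also lacks the tissue, which we must restore along with the shaking. The droplet is a temporary carrier that delivers the cells to the tissue as it degrades, and 80% gel yields networks on an organoid despite failing alone. Take the slower route.

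1. Start at 80%, using 20 µL of Geltrex and 50,000 cells in 5 µL.
2. Include neighbouring concentrations at equal cell density, remembering that 60% already breaks easily.
3. After three static days, shake at about 85 rpm.
4. Count intact droplets and assess CD31-positive networks. Dilute only if networks are inadequate and softer droplets survive.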